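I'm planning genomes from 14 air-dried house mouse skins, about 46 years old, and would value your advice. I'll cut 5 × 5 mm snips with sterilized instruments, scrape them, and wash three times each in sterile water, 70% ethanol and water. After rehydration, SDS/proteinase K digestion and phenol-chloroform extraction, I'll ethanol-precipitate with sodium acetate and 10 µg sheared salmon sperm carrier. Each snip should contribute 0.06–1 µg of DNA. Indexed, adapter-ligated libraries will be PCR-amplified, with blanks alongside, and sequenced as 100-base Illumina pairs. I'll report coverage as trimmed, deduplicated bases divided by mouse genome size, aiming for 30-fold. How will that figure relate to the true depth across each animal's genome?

I start with what that coverage formula assumes: nearly every sequenced base comes from the animal, and each is an independent observation. That is reasonable for long DNA from fresh tissue, so I need to check both assumptions for these extracts.

The carrier worries me most. Salmon sperm DNA is harmless when the readout is a mouse-specific PCR, but adapter ligation has no such specificity. It will co-precipitate with the mouse DNA, be end-repaired and enter the library. With 0.06–1 µg from the skin and 10 µg of carrier, I get a mouse share of about 0.6–9% by mass, even if all the skin DNA is endogenous. Fragment lengths and ligation efficiency could shift the read share, but mouse DNA would need an enormous advantage to dominate, and its damage works against it. Trimming and deduplication won't remove diverse salmon fragments. The blanks, if given carrier, will also make substantial libraries.

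Then I consider fragment length. DNA from 46-year-old skins is likely to be short, often around 100 bases or less, so the paired reads will overlap. Counting both mates could inflate the depth of the mouse fraction by up to twofold, even after adapter trimming. Microbial DNA would lower the mouse share further, though I expect the carrier to matter much more.

So I expect the reported figure to overstate true depth by roughly 10- to 170-fold from the carrier alone. A nominal 30-fold would be roughly 0.2- to 3-fold, varying with each snip's yield, and lower after allowing for overlap. I would replace the salmon DNA with linear polyacrylamide or DNA-free glycogen, then sequence shallowly to measure endogenous content and library complexity. I would calculate depth from deduplicated reads confidently mapped to mouse, counting overlapping mates once.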